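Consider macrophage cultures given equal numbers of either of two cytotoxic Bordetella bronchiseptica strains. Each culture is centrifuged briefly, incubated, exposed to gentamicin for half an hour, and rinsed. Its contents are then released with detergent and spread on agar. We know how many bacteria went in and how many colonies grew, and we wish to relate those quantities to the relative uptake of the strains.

Colonies represent an internal fraction f of input plus a surviving external fraction b. With equal backgrounds, the measured ratio is (f₁ + b)/(f₂ + b), which approaches one as b grows. Because f can be 0.0001, b must be far smaller, and the conventional 100 µg/mL may fall short. Hence titrate against full, macrophage-free inocula for 30 minutes until washed samples, plated whole, repeatedly grow nothing. Expect roughly 1 mg/mL, a tentative figure your titration must settle. Preserving f also requires omitting centrifugation, since forced contact promotes necrosis and drug entry.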